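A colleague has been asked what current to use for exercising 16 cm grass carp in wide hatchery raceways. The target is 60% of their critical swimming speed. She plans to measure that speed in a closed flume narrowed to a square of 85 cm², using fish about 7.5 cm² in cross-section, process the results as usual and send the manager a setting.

The raceways would run too slowly. Her fish block about 9% of the section, where their critical speed is nearly a quarter below its value at 2%, despite meeting the accepted 10% limit. Tail room does not prevent this, and the standard blocking correction repairs only about a fifth of the shortfall. Taking 60% passes the same proportional error to the manager. She should divide body area by 0.02, giving 375 cm², and base the setting on trials in a 20 cm square section, six body lengths long, with straightened, even flow.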